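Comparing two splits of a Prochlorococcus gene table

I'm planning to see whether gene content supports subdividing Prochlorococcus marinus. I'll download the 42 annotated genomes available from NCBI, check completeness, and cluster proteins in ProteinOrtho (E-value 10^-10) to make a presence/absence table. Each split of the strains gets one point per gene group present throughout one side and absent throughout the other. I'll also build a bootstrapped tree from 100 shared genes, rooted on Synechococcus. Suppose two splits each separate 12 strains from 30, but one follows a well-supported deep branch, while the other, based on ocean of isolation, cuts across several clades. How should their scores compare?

A gene group scores only when its distribution matches a split exactly. A gene gained or lost on a deep branch, with that state retained by the descendants, does this through a single event. Matching a split that cuts across several clades requires repeated gains or losses in precisely the right strains. Transfer and local selection do link some Prochlorococcus genes, such as those for phosphate acquisition, to particular oceans, but one exception among 42 strains removes the point.

Limited sampling could make genes look specific by chance. However, there are roughly 10 billion ways to choose 12 strains from 42, so even 10,000 randomly scattered groups of suitable frequency would yield only about a millionth of a match. Relatedness makes real patterns far less random, but concentrates them on branches of the tree. Both splits also have the same sizes, so neither has a numerical advantage. Adding strains could remove some perfect markers, but is very unlikely to reverse the ranking.

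Clustering could also divide divergent orthologues into separate groups, inflating the deep branch's score, while missing annotations would erase some true matches. These errors affect the exact count, but neither would create a consistent ocean signature across clades.

The deep-branch split should therefore score much higher, roughly tens to hundreds of groups depending on the branch, while the ocean split should score zero or nearly zero. That would support subdivision along lines of ancestry, without by itself deciding whether the subdivisions deserve species rank.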